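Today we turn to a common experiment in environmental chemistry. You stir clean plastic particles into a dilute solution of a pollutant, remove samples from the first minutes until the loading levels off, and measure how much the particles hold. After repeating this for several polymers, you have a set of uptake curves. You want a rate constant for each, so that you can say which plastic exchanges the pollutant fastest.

These curves often begin with a burst, because the flux is unusually high while diffusion layers form inside the polymer. That burst can supply half the uptake. A single exponential forced through zero accommodates it by inflating the rate constant k, up to about tenfold, while still looking convincing. The inflation differs between polymers, so your ranking can come out backwards.

Instead, fit the loading as q = qe − (qe − q0)exp(−kt), where qe is the plateau and the free intercept q0 represents the burst. Leave out (0,0). Yes, your particles started clean, but that point brings much of the bias back.

Then describe the burst explicitly, integrating numerically from q(0) = 0:

dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)]

Keep all four parameters positive, and try several starting relaxation times τ, with initial rate r0 ≈ q0/τ. Prefer this model if it consistently removes the pattern in your early residuals, remembering that a closer fit cannot prove the mechanism. If your data cannot separate the models, report the range of k.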